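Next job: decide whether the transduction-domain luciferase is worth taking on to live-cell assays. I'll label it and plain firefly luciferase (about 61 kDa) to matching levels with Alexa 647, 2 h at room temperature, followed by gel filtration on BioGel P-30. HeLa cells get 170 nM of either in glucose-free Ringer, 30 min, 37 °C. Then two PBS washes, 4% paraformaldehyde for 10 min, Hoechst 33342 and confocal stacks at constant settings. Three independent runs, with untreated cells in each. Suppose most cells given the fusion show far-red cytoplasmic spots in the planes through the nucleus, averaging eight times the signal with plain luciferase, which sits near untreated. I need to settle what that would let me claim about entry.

Our microscope detects Alexa 647 whether or not it is attached to working enzyme, so let's ask what we would see without uptake.

Could free dye make the spots? P-30 excludes a 61 kDa protein while retaining the dye, and this charged dye enters cells poorly. Plain luciferase also gets the same cleanup and sits near background. We would need heavy contamination of the fusion alone, which is unlikely.

Could the fusion just stick to the surface? Transduction domains can survive PBS washes, and fixation can redistribute bound material. However, we would then expect mainly a rim, or diffuse and nuclear staining. Discrete cytoplasmic spots in planes through the nucleus fit internalisation much better, although surface binding could contribute to the eightfold figure.

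The spots do limit what we can say about location, because endosomes look like this whether or not any protein escapes them.

We can claim that the domain promotes uptake into HeLa cells, probably into endosomes, with about eight times the fluorescence of the control. Cytosolic delivery and retained activity remain untested. That justifies going on to live cells, where we should image with an endosomal marker and measure luciferin-dependent light after stripping surface-bound protein.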